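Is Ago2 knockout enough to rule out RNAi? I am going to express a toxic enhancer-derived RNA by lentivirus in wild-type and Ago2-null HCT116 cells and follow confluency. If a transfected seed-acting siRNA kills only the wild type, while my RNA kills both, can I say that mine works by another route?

No. In HCT116 cells, lentiviral shRNAs stay toxic without Ago2 even though transfected siRNAs lose their effect, so your RNA would simply be behaving like an expressed hairpin.

Results are not uniform across labs, so check your own pair of lines. Transduce both with a seed-acting shRNA such as shL3 or a scrambled control at MOI 3, and image them alongside your RNA. Your result argues against RNAi only if the knockout rescues shL3. Expect shL3 to kill both lines, and if it does, leave "RNAi-independent" out of your conclusion.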